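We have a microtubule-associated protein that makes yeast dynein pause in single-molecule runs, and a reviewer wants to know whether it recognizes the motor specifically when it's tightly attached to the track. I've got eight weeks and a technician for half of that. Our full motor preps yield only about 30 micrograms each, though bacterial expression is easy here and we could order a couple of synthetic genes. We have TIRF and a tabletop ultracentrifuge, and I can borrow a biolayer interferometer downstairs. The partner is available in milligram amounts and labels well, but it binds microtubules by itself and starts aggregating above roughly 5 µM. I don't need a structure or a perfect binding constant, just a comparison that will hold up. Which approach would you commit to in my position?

I would commit to biolayer interferometry with two bacterial constructs that hold the yeast microtubule-binding domain in its strong and weak states, backed by one full motor experiment. Leaving microtubules out removes the main ambiguity, since both proteins bind them independently.

Order two seryl-tRNA synthetase fusions: Dyn1 3019 to 3309 with K3077C and A3250C (alpha register, 85:82), and 3015 to 3309 (weak beta register, 89:82). Copy those boundaries exactly, since four residues switch the register. The alpha fusion needs its cysteines disulfide-linked for full strong binding, so oxidize it, check on a non-reducing gel, and assay both without reductant. If your partner needs reductant, make the strong construct by grafting 3097 to 3220 directly onto the synthetase's own coiled coil, though this loses any stalk contacts.

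Include a biotinylation tag, and make the carrier alone too. Use your technician's four weeks for purification and for confirming by pelleting that the fusions really differ in microtubule affinity, because the argument rests on that.

Load the fusions equally on streptavidin sensors and titrate freshly spun partner from about 30 nM to 2 µM. Start in motility buffer with 0.1% BSA and 0.02% Tween-20, subtracting the carrier signal. Run three replicates across two preps. A consistent difference at matched loading will hold up without saturation. If the partner sticks to sensors, switch to bead pull-downs with labeled partner.

While the genes are being made, compare partner binding to bead-bound full motor without nucleotide and with 1 mM each of MgATP and vanadate. At 1 to 2 µg per reaction with fluorescent gel detection, one prep covers triplicates. Include empty beads in both conditions. This is also your fallback if neither fusion binds, since the site could lie outside the stalk.

Finish the interferometry by week six, leaving two weeks for repeats and writing. If nothing binds in solution, the contact may need the lattice, so use that time for TIRF, testing whether sparse labeled partner dwells longer at nucleotide-free motors than on neighboring bare microtubule.

A preference for both the strong fusion and the nucleotide-free motor would answer the reviewer well. Word it as recognition of the strong-binding conformation, since those experiments don't directly show contact on the track.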